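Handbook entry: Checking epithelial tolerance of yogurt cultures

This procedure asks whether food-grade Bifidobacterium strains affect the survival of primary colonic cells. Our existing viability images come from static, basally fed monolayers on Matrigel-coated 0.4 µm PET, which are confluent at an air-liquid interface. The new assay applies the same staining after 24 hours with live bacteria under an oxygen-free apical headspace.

Use 8 µm PET with an anchored, dried collagen film. Standard inserts can lose most cells under these conditions, making harmless strains look damaging.

1. Plasma-treat for 5 minutes, apply 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry. This provides anchorage.
2. Gel 200 µL of neutralized 1 mg/mL collagen I on the membrane in a 12 mm mold for 30 minutes at 37 °C. Without collagen, large pores prevent confluence.
3. Unmold, dry at 40 °C for at least 5 hours to form the film, and rinse three times with water.
4. Mount on an oxygen-impermeable insert, disinfect with 70% ethanol, dry, rinse with PBS, and coat with 1% Matrigel for attachment.
5. Establish the sheet for six days submerged and four air-exposed, then plug it inside the anaerobic chamber. Incubate normally so oxygen arrives from below.
6. Image whole membranes, because viability stains miss detached cells.

Evidence is limited to short cocultures, so pilot each donor and strain beside standard inserts and bacteria-free controls.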